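A laboratory stock has a history, and whatever it has lost or gained along the way turns up in our results.

The liver cancer line HepG2 makes almost no messenger RNA for NSD1, an enzyme found in most cells. Silencing the gene there probably achieves little, and an investigator may decide that other enzymes cover for it, when there was hardly anything to silence.

In fission yeast, certain genes spread by poisoning spores that lack them. A related gene can become an antidote during routine crosses, so that a supposedly standard strain makes a potent killer look feeble. Each experiment assumes a normality that nobody has verified.

**Exercise**

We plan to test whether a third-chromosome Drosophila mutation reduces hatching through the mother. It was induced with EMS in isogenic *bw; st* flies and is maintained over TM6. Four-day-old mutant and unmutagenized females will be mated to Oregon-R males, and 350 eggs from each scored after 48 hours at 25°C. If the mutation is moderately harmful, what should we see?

**Solution**

It is tempting to predict nearly full hatching in the control and a clear drop in the mutant. But the control corresponds to the cell line and the yeast strain: it is trusted for its pedigree. If it already fails often, the gap may be small, and a real effect dismissed.

It is a particular fact about *bw; st* that about half its eggs can fail, apparently without finishing the first mitosis. Similar totals may therefore conceal different failures. Add mutant/TM6 sisters as a healthy baseline, but keep the parent, since sisters alone could exaggerate the effect. Fix short collections at about 50 and 90 minutes, stain with DAPI, and assign each embryo a cycle. Analyse all embryos, then repeat with cycle 1 arrests removed from every genotype. The controls should converge, and a mutation acting later should remain distinct from both.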